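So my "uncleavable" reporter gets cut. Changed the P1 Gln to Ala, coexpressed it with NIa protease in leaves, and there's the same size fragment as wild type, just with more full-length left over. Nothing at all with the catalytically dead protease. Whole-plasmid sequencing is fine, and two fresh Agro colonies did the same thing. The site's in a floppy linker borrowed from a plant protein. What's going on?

Most likely NIa is cutting a second site in the borrowed linker, close enough to the first that the fragments look identical on a gel. Your mutation may have created it. Plum pox and turnip mosaic NIa favour Val at P4 and a small P1' residue, and occasionally tolerate an unusual P1. If your P5 is also Val, the new Ala can probably serve as P1' for a cut one residue upstream. The dead protease control shows that cleavage depends on NIa activity, and the extra full-length fits with a weaker site. It's also possible that the Gln you changed wasn't the true P1, but a neighbouring residue that helps recognition.

The other serious candidate is slow cleavage of the mutated site itself. NIa strongly prefers Gln at P1, but an otherwise good site, exposed for days to overexpressed protease, may still get cut. A host protease triggered by active NIa is a distant third.

Start by sliding the cut one or two residues each way in the mutant sequence, looking for Val at P4 and Ser, Ala, Gly or Thr at P1', even without Gln at P1. Other NIa proteases, such as TEV, need their own rules. If the upstream position fits, change both the original P2 and P1 to Ala, rescan, and test for loss of the fragment.

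Also read about 20 residues either side for another Gln, or possibly Glu, with the same P4 and P1' pattern. Mutate any candidate, both alone and together with your existing change. In parallel, make a version with the original site thoroughly destroyed, changing P4 and P2 as well and putting Pro at P1'. If only the double-site mutant resists, you have a separate second site. If destroying the original is enough, it was probably shifted or residual cleavage.

Include a construct with the whole linker replaced by Gly/Ser of equal length. That is your likeliest working control, and if it still gets cut, the site is in the flanking reporter sequence. Compare everything on the same leaves at two and three days, with the protease Agro at your usual OD and a tenth of it, keeping total OD constant with an empty-vector strain. Less protease and an earlier harvest may separate wild type from your current mutant well enough.

If the mutants don't settle it, or you need to confirm a one-residue shift, pull down the C-terminal fragment and identify its N terminus by Edman sequencing or mass spectrometry. For the latter, ask for a semi-specific search, since a standard tryptic search will miss the new end.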